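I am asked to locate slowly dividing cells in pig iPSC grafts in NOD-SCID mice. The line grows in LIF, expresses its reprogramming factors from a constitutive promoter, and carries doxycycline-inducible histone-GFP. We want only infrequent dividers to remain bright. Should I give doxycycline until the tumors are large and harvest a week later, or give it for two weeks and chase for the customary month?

The second option withdraws an inducer from a small graft and then waits. When an inducer also sustains growth, that can cost the specimen. Pig grafts with doxycycline-driven reprogramming factors can shrink by half in diameter within a week, probably because they still depend on those factors.

But that needs the drug to control something the cells rely on. In this line it controls only the label. The factors have their own promoter, so changing the water removes no growth support.

The choice therefore rests on label dilution. A week may leave moderately active cells bright, whereas a month gives them more divisions in which to fade. I will use the two-week pulse and the usual month's chase, under our normal humane endpoints.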